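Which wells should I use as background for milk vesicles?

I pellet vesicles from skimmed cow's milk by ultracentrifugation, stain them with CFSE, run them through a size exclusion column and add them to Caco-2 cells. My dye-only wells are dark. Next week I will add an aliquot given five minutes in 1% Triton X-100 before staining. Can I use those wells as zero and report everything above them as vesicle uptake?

No, because those wells may be almost as bright as your untreated ones. CFSE labels protein amines and the column sorts by size, so surviving vesicles, casein particles or aggregates formed during lysis could all reach the cells and make puncta. Dark dye-only wells exclude none of these.

First find out what the treatment leaves behind. Compare treated and untreated eluates by particle count, fluorescence and electron microscopy. If bilayers remain, pilot a longer treatment in more detergent solution. If you find fluorescent particles without bilayers, suspect aggregates and try a density gradient.

Then dose equal eluate volumes from equal amounts of milk, with a dilution series to show that you could see a drop. Report the percentage remaining, 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across independent preparations. If it stays high, say "cell-associated CFSE-labeled material", since vesicle uptake is neither established nor disproved.

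The direct evidence comes from one tumor vesicle source, and these checks are not validated fixes, so let your own eluates tell you how milk behaves.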